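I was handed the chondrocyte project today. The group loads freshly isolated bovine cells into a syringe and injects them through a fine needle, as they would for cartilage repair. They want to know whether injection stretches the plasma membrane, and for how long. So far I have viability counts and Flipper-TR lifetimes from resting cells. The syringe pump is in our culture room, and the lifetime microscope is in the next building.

Most people would inject into a tube, carry it over and image the cells alive. But a membrane can relax within minutes, so I could end up measuring recovered cells and calling the needle harmless. Lifetime differences can survive paraformaldehyde if the probe is already in place and the cells are still perturbed. My priority is therefore getting from needle to fixative quickly.

1. I will stain the living suspension with 1 µM probe for 40 minutes at 37 °C before filling the syringe.

2. I will put some stained cells in full-strength PBS and some in half-strength PBS, about 274 and 137 mOsm. I must fix the latter while they are swollen, keeping each buffer's strength unchanged.

3. I will fix one aliquot uninjected, eject one directly into fixative, and let another recover for ten minutes first. A time course can refine that interval. Every tube gets a final 4% paraformaldehyde for 15 minutes at room temperature and two rinses.

4. I will settle the cells on poly-L-lysine glass and image each equator, matching the time since fixation across groups. I won't permeabilize them or store them for long, as neither has been validated.

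5. I will fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2) for each cell and keep the lifetime carrying most photons, usually the longer. I also need to inspect the maps for patches that an average would hide.

6. I will check that swollen cells read above isotonic ones and that rested cells approach baseline. The approach rests on one cancer line, so this is my test of whether it transfers to chondrocytes. Without osmotic separation I cannot interpret a null, and must fix faster or arrange live imaging.

I can then report relative shifts consistent with altered tension, remembering that lipid composition also affects lifetime. I don't know how much signal fixation retains, so live calibrations cannot give me absolute tension.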